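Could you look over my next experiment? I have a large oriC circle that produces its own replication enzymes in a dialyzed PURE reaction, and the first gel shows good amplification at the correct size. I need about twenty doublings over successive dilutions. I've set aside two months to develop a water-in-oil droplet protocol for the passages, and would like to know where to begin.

Try bulk passages before spending those months. Droplets restrain small, fast-replicating competitors, but those probably have to arise first through breakage and religation. Suppressing their appearance can suffice for twenty doublings.

Keep 8% (w/v) dextran 200,000 inside and outside the dialysis membrane from the outset. After each nine-hour round, quantify full-length supercoils and dilute back to 50 pM. Passage a control lacking dextran for three rounds or more. If amplification holds and smaller bands stay away, sequence the endpoint and skip droplets. The evidence is narrow, and longer experiments might still need them.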